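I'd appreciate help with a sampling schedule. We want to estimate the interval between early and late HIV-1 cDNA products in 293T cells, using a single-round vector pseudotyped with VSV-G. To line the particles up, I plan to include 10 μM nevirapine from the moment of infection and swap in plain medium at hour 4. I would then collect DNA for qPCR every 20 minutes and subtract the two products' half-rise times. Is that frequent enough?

Sampling frequency matters less than whether the swap releases the particles together. You would expect it to with a reversible inhibitor, but under your conditions cDNA synthesis stays suppressed afterward. Your interval could then mix recovery from the block with the time needed to make DNA. Here is what I would do first.

1. Infect four sets of wells. Leave one untreated and keep one in nevirapine throughout, so you know what normal synthesis and a maintained block look like. Give the other two your pulse.

2. At hour 4, swap the medium once in one pulsed set and wash the other several times. We don't yet understand why suppression persists, but you are dosing at about a hundredfold the inhibition constant, so a little remaining drug could be enough. If that is the explanation, washing could help.

3. Collect all sets immediately and at hours 6 and 8 after infection. Measure late cDNA by qPCR and normalize to a cellular gene.

4. Compare when the pulsed sets start to gain copies against both controls. Don't require them to reach the untreated yield, since particles may decay during the hold even if the survivors resume promptly.

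5. If both recover poorly, try a shorter hold or less drug and repeat these steps. Whether either speeds the restart remains to be shown. Check a lower dose with both primer sets, because the block is dose-dependent and reduces early products less than late ones. Early cDNA made during the hold would also distort your subtraction.

6. If you fit a model, expect an instant restart to overpredict recovery from your original pulse, even with decay included. A delay term or a permanently stalled fraction is worth trying, but neither is validated, so test it on a schedule you didn't fit.

Run your 20-minute series with a single swap if both pulsed sets resume promptly, or with washes if only the washed set does. Otherwise, postpone it until a revised pulse passes.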